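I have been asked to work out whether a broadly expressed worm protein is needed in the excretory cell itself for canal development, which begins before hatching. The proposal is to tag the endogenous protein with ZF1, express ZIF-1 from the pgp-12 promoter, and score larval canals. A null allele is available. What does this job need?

A quick result could assign to the excretory cell a defect caused by losing the protein somewhere else. Existing pgp-12 reporters are expressed in other embryonic tissues, and so are glt-3 reporters, so swapping between them gains me little. The embryo's own ZIF-1 also destroys ZF1-tagged proteins in early somatic cells, with no driver present.

The driver is my priority. I will make a reporter from our exact fragment, at our working copy number, and image whole embryos over the entire period when the gene acts. A clean larva cannot tell me what happened earlier.

If other cells express it, I will switch to the 785 bp upstream of the T28H11.8 start codon. Its reporter is seen only in the excretory cell in embryos and larvae, and it is on by threefold. I will check my version the same way, keeping mosaic analysis as an alternative.

Before any depletion, I need to compare hatching and canals between tag-only and untagged animals. Some tagged alleles tolerate wild-type zif-1 and others are lethal. If our protein is needed in early somatic cells, I will work in zif-1(gk117), which is viable and prevents that early loss. Any tag-only defect gets retested in that background.

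Then I can add the driver and confirm that the protein disappears from the larval excretory cell while its neighbors keep it. I will score canals from L1, alongside driver-only animals. I will also put the tagged allele over the null, where a stronger defect would point to incomplete depletion.

I should expect lumens to start forming with this driver. It might come on too late or leave some protein behind, so I won't call the protein dispensable for initiation.

I will claim a cell-autonomous requirement only from a verified driver or mosaics. This week I start the reporters and the tag-only comparison.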